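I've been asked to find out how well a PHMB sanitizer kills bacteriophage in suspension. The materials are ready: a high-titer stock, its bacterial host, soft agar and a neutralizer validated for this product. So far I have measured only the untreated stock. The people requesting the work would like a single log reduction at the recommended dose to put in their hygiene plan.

Most people would count one plate at one exposure and compare it with the control. But PHMB may merely pull living phages together, each group making one plaque, and successful neutralization doesn't exclude that. I'll therefore replicate a time course and work out titers from successive tenfold dilutions individually. They should agree within each sample and never rise over time beyond control noise. If they keep jumping around, I'll report suspected clumping and no kill estimate. If they behave, I'll quote log₁₀(control/treated) strictly as plaque reduction, since durable clumps could still be hiding.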